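PCR on cat faeces is meant to reveal intestinal parasites. But inhibitors can come through the DNA extraction and make an infected cat look clear. Washing the faeces with chloroform and methanol helps, and control DNA added to each extract exposes any inhibition that remains.

In sequencing, an enzyme mix cuts hairpin adapters well in fresh ligation buffer, yet poorly in a finished ligation. Some leftover probably inhibits it, and purifying first restores most cutting. In both cases, a clean control succeeds while the real sample underperforms.

Now take a waterworks.

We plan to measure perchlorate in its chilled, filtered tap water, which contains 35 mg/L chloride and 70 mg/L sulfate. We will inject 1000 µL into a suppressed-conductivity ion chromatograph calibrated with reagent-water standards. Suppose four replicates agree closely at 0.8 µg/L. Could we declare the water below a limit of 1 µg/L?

We could not. Our standards are the clean control, and the common anions are the leftovers. They inhibit no enzyme, but their large peak can distort the small perchlorate peak on its tail, equally in every replicate.

Near 1 µg/L, readings can be 30–50% low, with greater losses at larger volumes and lower concentrations. Not every laboratory sees this, so spike similar perchlorate-free water at 1 µg/L and compare it with an equal standard at 1000 µL. If recovery is 60%, your 0.8 suggests about 1.3. Report a probable exceedance, and confirm it by matrix-matched calibration or mass spectrometry.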